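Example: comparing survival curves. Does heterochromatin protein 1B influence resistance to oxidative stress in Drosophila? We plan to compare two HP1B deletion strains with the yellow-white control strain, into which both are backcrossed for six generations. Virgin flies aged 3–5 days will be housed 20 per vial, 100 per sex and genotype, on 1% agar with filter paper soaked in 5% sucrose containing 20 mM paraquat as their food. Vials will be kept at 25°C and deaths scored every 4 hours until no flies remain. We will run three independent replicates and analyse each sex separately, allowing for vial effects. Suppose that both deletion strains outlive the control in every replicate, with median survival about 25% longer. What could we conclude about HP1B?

We have given every vial the same paraquat concentration, but the dose depends on how much each fly drinks. Paraquat discourages feeding, and the agar supplies water, so flies can avoid the paper and live partly on their reserves. Deleting a chromatin regulator could plausibly change appetite, activity or fat stores. If death roughly tracks cumulative dose, drinking about 20% less could give 25% longer survival. That is an ordinary difference between genotypes, and it would recur in every replicate and in both deletions.

We might also suspect genetic background. Six backcrosses leave some DNA linked to the deletion, but they remove most other differences, and agreement between two alleles makes this a smaller concern.

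We can conclude that losing HP1B probably prolongs survival on paraquat-laced food, but we can't yet say that it improves resistance to oxidative stress. We should measure intake of the same paraquat solution with a dye or capillary assay, and run sucrose-only and agar-only vials to check baseline survival and starvation resistance. If the advantage persists with a challenge that bypasses feeding, such as injected paraquat or hyperoxia, the oxidative stress interpretation would be well supported.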